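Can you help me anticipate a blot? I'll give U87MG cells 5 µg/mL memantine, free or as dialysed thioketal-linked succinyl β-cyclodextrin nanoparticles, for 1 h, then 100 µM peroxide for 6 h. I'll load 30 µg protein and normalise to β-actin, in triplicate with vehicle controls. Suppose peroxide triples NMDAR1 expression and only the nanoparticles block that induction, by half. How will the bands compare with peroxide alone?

The nanoparticle lanes should show an NMDAR1 band about two-thirds as intense as peroxide alone, while the free memantine lanes should look essentially the same as peroxide alone.

Set the untreated vehicle control's NMDAR1/β-actin ratio to 1. Peroxide raises it to 3, so the induced portion is 2 units. Blocking half of that induction removes 1 unit and leaves 2. Relative to vehicle, you should therefore see about 3 for peroxide, 3 for peroxide with free memantine, and 2 for peroxide with nanoparticles. If you instead set peroxide alone to 100%, free memantine is about 100%, nanoparticles about 67% and vehicle about 33%. The nanoparticle band, at roughly 110–120 kDa, will be visibly lighter than the peroxide band but still clearly darker than baseline.

You might wonder whether peroxide injury could distort the comparison through cell loss or a change in actin. To do so, it would have to alter actin as a fraction of total protein, and do so differently among the peroxide-treated groups. Six hours at 100 µM is a moderate stress for U87MG cells and is unlikely to shift such an abundant, long-lived protein much. Loading 30 µg per lane also compensates for differences in cell yield. The β-actin bands, at about 42 kDa, should be similar across the blot.

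With both signals in the linear range of detection, densitometry of your triplicates should average near 1 : 3 : 3 : 2 for vehicle, peroxide, free drug and nanoparticles, with the usual scatter between blots.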